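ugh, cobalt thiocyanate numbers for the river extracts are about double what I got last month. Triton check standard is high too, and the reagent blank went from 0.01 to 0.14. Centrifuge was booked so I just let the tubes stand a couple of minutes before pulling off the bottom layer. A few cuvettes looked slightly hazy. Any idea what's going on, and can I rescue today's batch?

You've most likely carried droplets of aqueous cobalt reagent into the solvent by skipping the spin. They scatter light and add colour, raising blanks, standards and samples alike. If you kept the extracts, they're probably rescuable.

- Centrifuge them capped, in solvent-safe tubes, for about five minutes, then transfer the bottom layer to dry cuvettes. Without a centrifuge, use phase-separating paper.
- Try the blank and Triton check first. If they return to normal, treat the samples identically and reread at 620 nm.
- If the blank is clear but still high, try fresh reagent and solvent. If only the Triton stays high, suspect evaporation.

Don't just subtract 0.14, because carryover varies between tubes. If the checks still fail, repeat the colour step on retained extract or re-extract the river water.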